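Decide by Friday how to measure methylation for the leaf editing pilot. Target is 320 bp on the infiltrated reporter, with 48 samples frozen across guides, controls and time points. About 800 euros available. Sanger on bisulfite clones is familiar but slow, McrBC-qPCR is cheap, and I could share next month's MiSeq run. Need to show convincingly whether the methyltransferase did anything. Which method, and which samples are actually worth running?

Use bisulfite amplicons on the shared MiSeq, since that resolves modest gains at each cytosine.

Run 12 samples first: the best guide set, inactive enzyme, nontargeting guides and reporter alone, each in biological triplicate at the latest time point with good expression. If the quote allows, six more will cover a second guide set and an earlier time. The rest stay frozen.

Before Friday, confirm the price and read length, aiming for a few thousand reads each from two overlapping amplicons of about 200 to 250 bp. A chloroplast amplicon will check conversion.

Residual Agrobacterium plasmid will dilute the signal, so your percentages will be underestimates. If the reporter alone gives many heavily methylated reads, the leaf may have left your enzyme little to add, so test dCas9-TET1 next. If the run slips, screen by McrBC-qPCR and Sanger sequence about 15 clones per key condition.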